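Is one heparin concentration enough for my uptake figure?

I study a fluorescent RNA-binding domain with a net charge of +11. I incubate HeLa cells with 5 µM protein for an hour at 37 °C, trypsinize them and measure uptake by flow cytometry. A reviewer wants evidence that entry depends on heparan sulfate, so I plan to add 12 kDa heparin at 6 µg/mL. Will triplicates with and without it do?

Run a dose series first, because that dose could raise uptake severalfold even if entry needs heparan sulfate. When protein outnumbers the binding sites on long heparin, it can form large aggregates that cells probably endocytose. Trypsin cannot remove that internal signal.

Your chains are at 6/12 = 0.5 µM, giving R = 10 proteins per chain. Each holds roughly n = 55/11 = 5, its charge magnitude divided by your protein's. Competition controls should start at R = n/3 or lower, meaning at least 36 µg/mL.

Try 0, 2, 6, 12, 36 and 100 µg/mL before choosing replicate numbers. The ratio cannot predict direction, since low doses can also inhibit and labs get different results.

Check protein alone and low-dose and high-dose mixtures by dynamic light scattering, without spinning or filtering. Repeat any enhancing dose at 4 °C against protein alone at 4 °C, and separately with a 20-sugar fragment at 37 °C. Particles, inhibition in the cold and no boost with the fragment together indicate aggregate endocytosis. Heparinase treatment will answer your reviewer independently.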